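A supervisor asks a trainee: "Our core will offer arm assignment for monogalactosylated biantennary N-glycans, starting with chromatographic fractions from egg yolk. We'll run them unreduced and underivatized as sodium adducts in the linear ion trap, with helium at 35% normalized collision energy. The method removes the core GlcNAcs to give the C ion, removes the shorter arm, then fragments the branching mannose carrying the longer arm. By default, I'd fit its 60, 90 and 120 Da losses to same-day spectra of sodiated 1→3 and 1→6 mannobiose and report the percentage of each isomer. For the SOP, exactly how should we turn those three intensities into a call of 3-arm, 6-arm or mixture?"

I need to establish what these intensities represent. A sodiated reducing hexose linked through position 6 typically loses 60, 90 and 120 Da, whereas one linked through position 3 mainly loses 90. The 3-arm isomer therefore has no unique peak here. Detecting it in a mixture depends on knowing how much 90 loss the pure 6-arm isomer gives.

The C ion should be near m/z 1095, and removing the short GlcNAc-Man arm takes away 365 to give 730. But losing Gal-GlcNAc from the long arm also removes 365. My isolated ion can therefore include a structure whose branching mannose still carries both substituents. Its cross-ring cleavages should mostly take sugars with them, limiting the interference, but I cannot assume it contributes nothing.

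Would mannobiose calibrate the rest? Same-day spectra handle drift, but a GlcNAc-containing tetrasaccharide binds sodium differently, and equal normalized collision energy does not ensure equal branching ratios. More seriously, the short arm leaves position 6 in one isomer and position 3 in the other. Those yields need not match, so the proportions can change before the final fragmentation. Even an excellent disaccharide fit could give the wrong percentage.

I need authentic, independently assigned samples of both intact isomers, run pure and in known blends through the entire sequence. For each, I would calculate f = I90/(I60 + I90 + I120), establishing a minimum signal and 99% prediction intervals from replicates. Provided the pure intervals separate, an unknown in the high interval is called 3-arm, and one in the low interval, with clear 60 and 120 losses, is called 6-arm. Values between them are mixtures. Weak signals, values beyond either extreme or overlapping reference intervals give no call. The blends establish how much minor isomer each single-arm call could conceal.

Mannobiose fitting risks both inventing mixtures and hiding real ones. I would write this rule into the SOP instead, and report percentages only from the intact-glycan blend curve.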